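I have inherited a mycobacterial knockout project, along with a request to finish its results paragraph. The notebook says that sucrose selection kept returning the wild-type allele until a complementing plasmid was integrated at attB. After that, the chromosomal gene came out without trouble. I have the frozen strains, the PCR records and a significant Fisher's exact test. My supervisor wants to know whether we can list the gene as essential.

First I must try replacing the complementing plasmid with an empty vector in the deleted strain. Nothing in the notebook tests whether a null can grow. It might simply arise rarely, lose out to its siblings or tolerate sucrose badly, and the P value cannot separate those possibilities from death.

Once I have confirmed the native deletion, I need a vector for the same site with another resistance marker, both with and without the gene. I will transform equal amounts, plate under our growth conditions with only the new antibiotic, and wait for late colonies. Those keeping both markers probably keep the gene. I will check the others by PCR and Southern blot, making sure that candidate nulls have no intact copy anywhere, then calculate verified swaps per microgram.

Comparable yields would mean that the gene is dispensable and I have my mutant. If only the gene-bearing version goes in, I can defend essentiality. Very rare nulls would need sequencing for suppressors, and failure of both vectors would send me to regulated depletion. For now, my paragraph says that deletion was recovered only with a second copy.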